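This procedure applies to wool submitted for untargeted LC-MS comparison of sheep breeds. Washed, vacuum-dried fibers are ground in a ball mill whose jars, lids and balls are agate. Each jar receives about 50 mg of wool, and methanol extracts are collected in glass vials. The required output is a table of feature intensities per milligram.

1. Confirm the grinding surfaces. Steel beads scratch plastic tubes, which then release contaminants into solvent, so powder milled that way needs transferring dry and reweighing. Agate presents no plastic wall, so proceed normally.
2. Record the dry wool mass and grind it in a clean jar.
3. Add a fixed volume of methanol directly to the jar, because this extracts all the powder.
4. Clarify the extract and run it with process blanks, which reveal solvent background and carryover.
5. Divide blank-filtered intensities by starting mass, since the whole portion was extracted.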